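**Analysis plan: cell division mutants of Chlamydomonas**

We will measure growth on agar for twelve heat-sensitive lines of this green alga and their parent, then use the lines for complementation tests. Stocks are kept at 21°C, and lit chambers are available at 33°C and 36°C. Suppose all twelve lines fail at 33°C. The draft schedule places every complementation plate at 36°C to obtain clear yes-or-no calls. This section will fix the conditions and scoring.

Failure at one temperature does not guarantee failure at a higher one. In BY4741/2 budding yeast deleted for BOI1 and BOI2, some full-length BOI1 mutants carried on plasmids grow at 26°C, fail at 35°C and grow quite well at 37°C, so they are assayed at 35°C. That behavior isn't established for algae, but we will base our conditions on observed failure, since a line that grew unaided at 36°C would appear to be complemented by anything.

Before changing chambers, we will spot identical serial dilutions of each line and the parent on matched plates at 21°C, 33°C and 36°C. Lighting will be equal, and temperatures will be measured beside the plates. All plates will be scored together once the parent has grown.

A temperature qualifies for a line when that line fails and the parent grows well. Each complementation plate will include the uncomplemented mutant, and we will call rescue only where that control fails. Lines seen to fail at 36°C may be tested there, and all others will be tested at 33°C.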